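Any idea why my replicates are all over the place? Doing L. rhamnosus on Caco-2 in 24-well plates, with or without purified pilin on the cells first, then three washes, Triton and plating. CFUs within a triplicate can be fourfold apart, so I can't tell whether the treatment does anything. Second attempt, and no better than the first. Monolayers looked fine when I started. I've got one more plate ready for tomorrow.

My best bet is the washes, either stripping patches of monolayer or leaving variable numbers of unbound bacteria. I'd tighten three things tomorrow, in this order.

1. Wash gently and identically. Run 1 mL of warm PBS with calcium and magnesium down the wall, remove it by pipette rather than vacuum, and don't let wells dry. Inspect every well just before lysis and note any holes.

2. Disperse the lysate thoroughly, because L. rhamnosus chains and clumps each give one colony. Use 0.1% Triton for about 10 minutes, scrape, pipette a fixed 15 to 20 times, and vortex before every dilution, changing tips.

3. Keep the inoculum even. Make one suspension, mix it before each addition, and plate the input. Pellet gently, since shear can strip pili.

Use six or more wells per condition, interspersed across the plate, with matched buffer in the controls. For three control wells, make two independent dilution series from each lysate. If those pairs disagree, the trouble is dispersal or plating. If they agree but wells differ, look to the washes, inoculum or recovery from the well.

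Since it's your last plate, try the washes on a spare well first. Also fix a couple of washed wells per condition, so you can Gram stain and count attached bacteria if the CFUs scatter again.

Score clumps in those wells too. If your pilin self-associates, as SpaC can, it might bridge bacteria to the monolayer and mask any blocking. If treated wells show extra clumps and no drop in counts, try a different protein that binds the same ligand next time.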